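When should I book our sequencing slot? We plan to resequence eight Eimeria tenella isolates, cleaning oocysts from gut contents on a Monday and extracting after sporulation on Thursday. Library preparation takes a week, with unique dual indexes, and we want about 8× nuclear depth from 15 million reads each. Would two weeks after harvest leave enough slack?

Most people would worry about reads being swapped between pooled isolates, but your unique dual indexes cover that.

Look instead at the assumption that everything you extract is what you set out to purify. Material that persists through washing gets counted as product. It happens in cellulose chemistry, where trapped polymer particles masquerade as grafted polymer. Your equivalent is chicken and bacterial DNA, and Thursday's extracts could leave you below 1×.

Book for about seven weeks after harvest. Fresh oocysts can give barely any parasite reads, and five weeks of ageing can raise coverage around fortyfold, probably as contaminants decay. Most of that follows well after sporulation, with no meaningful organellar cost. Keep them agitated in 2% potassium dichromate at about 21°C, without freezing, until day 35. Plan on roughly 9×, but since the evidence is sparse, check the mapped fraction with a shallow pilot first.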